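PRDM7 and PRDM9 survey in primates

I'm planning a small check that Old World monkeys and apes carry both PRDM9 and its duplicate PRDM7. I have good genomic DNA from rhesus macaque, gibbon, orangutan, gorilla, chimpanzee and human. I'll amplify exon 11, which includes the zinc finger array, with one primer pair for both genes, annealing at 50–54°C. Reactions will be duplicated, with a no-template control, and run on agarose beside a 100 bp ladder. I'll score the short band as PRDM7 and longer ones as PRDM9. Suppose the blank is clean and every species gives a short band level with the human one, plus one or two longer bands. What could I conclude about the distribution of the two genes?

The size difference has a sound physical basis. Each zinc finger adds 84 bp, and human PRDM7 has about four, whereas PRDM9 usually has a dozen or so. Agarose easily resolves that gap, and modest mobility shifts from salt or stain cannot close it. One or two longer bands fit an animal homozygous or heterozygous for PRDM9 array length.

The short band could nevertheless be something else. A short PRDM9 allele is conceivable in one animal, but this array varies so rapidly that all five non-human samples are very unlikely to carry one matching human PRDM7. Permissive annealing tolerates species mismatches and also allows mispriming, but an unrelated product would have to be conserved throughout and coincide with the predicted PRDM7 size. The human lane provides that size check.

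The polymerase and cycling can also act on the repeats themselves. Incomplete strands can reanneal out of register, producing shortened arrays or slowly migrating heteroduplexes. This usually gives a smear or a ladder at 84 bp intervals, however, rather than one discrete short band shared by species with different arrays. It is mainly a reason to avoid counting alleles from faint upper bands.

Handling could introduce human DNA, and the blank tests the reagents without testing the DNA stocks. Yet contamination would have to affect every relevant stock and compete with abundant genomic template, and it would tend to bring the human long bands along too. That is unlikely with good preparations.

The pattern would therefore reasonably support both genes being present in all six species, consistent with duplication before Old World monkeys and apes diverged. Rhesus is the only Old World monkey sampled, so extension to that whole group is an inference. The gel would not show that either copy is functional or how much earlier the duplication occurred. Sequencing the bands would make the assignments definitive and would most likely confirm them.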